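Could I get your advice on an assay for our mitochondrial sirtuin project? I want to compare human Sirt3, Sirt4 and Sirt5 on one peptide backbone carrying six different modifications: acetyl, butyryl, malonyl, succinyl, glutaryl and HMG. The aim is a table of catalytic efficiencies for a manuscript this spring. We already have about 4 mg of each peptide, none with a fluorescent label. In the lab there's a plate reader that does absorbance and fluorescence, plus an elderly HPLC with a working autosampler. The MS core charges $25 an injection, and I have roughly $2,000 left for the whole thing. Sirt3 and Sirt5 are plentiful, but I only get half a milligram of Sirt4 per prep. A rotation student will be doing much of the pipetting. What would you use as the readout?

I'd use the continuous coupled nicotinamide assay on your plate reader, with HPLC to calibrate the results and measure the slow reactions. Nicotinamidase and glutamate dehydrogenase link nicotinamide release to NADPH loss at 340 nm, so all six unlabelled peptides share one readout that a rotation student can manage.

Start with these conditions:

- Run 100 µL reactions in half-area plates at 37 °C in phosphate buffer, pH 7.5, with 1 mM DTT.
- Include 2 mM NAD+, 0.2 mM NADPH, 3 mM alpha-ketoglutarate, 1 to 2 µM nicotinamidase (PncA) and about 2 U/mL glutamate dehydrogenase. Buy the latter in glycerol, since ammonium sulfate swamps the assay.
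- Try 0.1 to 0.5 µM Sirt3 or Sirt5 and 1 to 2 µM Sirt4.
- Use eight peptide concentrations in triplicate, initially 4 to 500 µM, adjusting after a pilot.

At 1 µM, the full Sirt4 series takes about 0.5 mg, so plan on two or three preps and have the student learn on Sirt5. Peptide should suffice, at roughly 1 to 1.5 mg each for a typical short backbone.

Subtract a no-peptide blank, include a no-sirtuin control, and check that doubling the coupling enzymes leaves the rate unchanged. Nicotinamide standards will convert absorbance to NAD+ turnover.

HMG peptide can also make Sirt4 hydrolyse NAD+ without deacylation, which the blank misses and which could inflate that entry two- to threefold. For each active pair, divide HPLC product by nicotinamide released in the same reaction. If that fraction holds at two times and at low and high peptide, multiply kcat and kcat/Km by it. Otherwise, use HPLC for that pair.

Weak pairs, such as Sirt4 with acetyl, will probably disappear into the background. For those, run longer time courses, quench with 1% TFA and separate on C18 at 214 nm, keeping conversion below about 15%. If you can't reach saturation, take kcat/Km from the slope at low substrate, and report an upper limit where there's no product. HPLC can also handle the whole table if PncA is hard to obtain, though it will take weeks.

MS would exhaust your budget in 80 injections, so reserve about $450 for confirming product identities.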